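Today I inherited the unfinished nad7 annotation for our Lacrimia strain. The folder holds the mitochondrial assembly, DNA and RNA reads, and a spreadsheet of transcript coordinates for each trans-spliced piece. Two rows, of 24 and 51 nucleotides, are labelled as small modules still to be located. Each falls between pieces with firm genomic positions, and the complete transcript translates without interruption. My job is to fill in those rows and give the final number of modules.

In diplonemid mitochondria, a module's RNA can differ sharply from its DNA near the ends, where A-to-I and C-to-U edits often crowd together. These two rows might therefore just mark where the aligner lost its way. Clean translation would look the same either way.

I will start with the four neighbouring flanks, taking roughly 35 bases on each side for the smaller gap and 65 for the larger, all facing the transcript's direction. I will turn every G into A and every T into C in both sequences and push each match onward without indels. Back in four letters, I need the differences to run from genomic A to cDNA G or from genomic C to cDNA T. Three or four fitting bases will not persuade me, and leftover Ts could be appended uridines.

Each row explained this way gets merged into its neighbours, once DNA reads exclude variants. Precursor reads retaining the flank would strengthen the assignment.

The rows may have different answers. If one fits neither side, I will run an equally tolerant search of all contigs and raw DNA reads, and report it as unassigned if that fails.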